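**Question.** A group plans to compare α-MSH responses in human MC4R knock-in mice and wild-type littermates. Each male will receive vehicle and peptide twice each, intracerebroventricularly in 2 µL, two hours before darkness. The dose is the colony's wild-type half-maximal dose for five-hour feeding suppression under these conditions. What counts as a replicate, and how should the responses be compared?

**Model answer.** Testing at one input level can disguise a defect if that input drives both groups to their maximum. This is why about 200 pmol of α-MSH makes human MC4R knock-ins look normal although about 40 pmol distinguishes them.

Such masking requires saturation, however, and this dose sits halfway up the wild-type curve. A substantial loss of potency would lower the response there, so the dosing can stand.

The replicate is the mouse. Average each animal's repeated sessions, express its peptide intake relative to its vehicle intake, and compare genotypes using one value per mouse. Report the difference with its confidence interval.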